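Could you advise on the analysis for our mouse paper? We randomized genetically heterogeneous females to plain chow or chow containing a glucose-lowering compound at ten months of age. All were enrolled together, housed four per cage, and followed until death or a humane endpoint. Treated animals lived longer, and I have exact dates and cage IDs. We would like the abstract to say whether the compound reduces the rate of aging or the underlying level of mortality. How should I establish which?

The customary analysis fits h(t) = a·exp(bt) and names the effect after whichever Gompertz parameter changes significantly. Its weakness is that a second cohort can reproduce your hazard ratio and contradict that name, even when the original P value was minute.

One likely reason is that the log hazard ratio equals Δlog(a) + Δb·t, allowing one term to offset the other. Excess early losses on the compound resemble slowed aging, and a scarcity of them resembles accelerated aging. Your intervals cannot show how this varies between enrollments, even if you resample cages.

For this paper, build the results around survival curves and the Cox hazard ratio. In the abstract, write: "The compound extended survival; whether it alters the rate of demographic aging requires independent replication."

To describe the cohort, set time zero at the chow change for all mice then living. Load flexsurv and call `flexsurvreg(Surv(t, event) ~ compound, anc = list(shape = ~compound), data = mice, dist = "gompertz")`. Put baseline hazard (rate) and doubling time (ln(2)/shape) in one table with their intervals.

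Next, probe the fit. Draw it over the Kaplan–Meier curves, rerun it with entry delayed past the first deaths, and rerun it censoring the last survivors. Should baseline rise while slope falls, consider compensation before proposing a biological cost. These probes are sensible but unvalidated.

To actually answer your question, enroll a new cohort and analyze it by itself. Test the difference in slope effects with z = (Δb₁ − Δb₂)/√(SE₁² + SE₂²), and treat baseline effects the same way. Classify the compound only if both cohorts show a comparable change in the same direction. To add that the other parameter is unaffected, you need its intervals close around zero.

The evidence behind this caution is narrow and cannot separate fitting artifacts from real husbandry effects, so document chow, feeding and housing both times.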